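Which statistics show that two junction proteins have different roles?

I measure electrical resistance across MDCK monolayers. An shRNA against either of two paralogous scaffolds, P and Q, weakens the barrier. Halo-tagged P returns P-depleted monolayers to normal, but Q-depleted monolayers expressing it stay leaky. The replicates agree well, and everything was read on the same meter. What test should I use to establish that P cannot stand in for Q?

A normal resistance reading shows only that a construct supplies enough function for those particular cells. Halo-P could be partly impaired, sufficient where P is missing and insufficient where Q is missing, while native P would suffice in both. No statistical test on your present readings can exclude that.

The deciding experiment is untagged P in Q-depleted monolayers. Build shRNA-resistant P and Q without tags, and sort cells on a fluorescent marker made separately from the same vector. For each depletion, plate marker-only, P, Q and Halo-P cultures, plus undepleted controls. Check protein amounts on a western blot, since dose could explain a difference. Then compare every rescue with both the marker-only and the undepleted cultures.

Recovery with untagged P means that it can replace Q at that dose. A Q-specific role is supported when Q rescues but untagged P does not, despite adequate expression and correction of its own depletion. Other readouts, and Q replacing P, need their own verdicts.

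Such tag effects are sparsely documented, so let the side-by-side comparison tell you whether you have one.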